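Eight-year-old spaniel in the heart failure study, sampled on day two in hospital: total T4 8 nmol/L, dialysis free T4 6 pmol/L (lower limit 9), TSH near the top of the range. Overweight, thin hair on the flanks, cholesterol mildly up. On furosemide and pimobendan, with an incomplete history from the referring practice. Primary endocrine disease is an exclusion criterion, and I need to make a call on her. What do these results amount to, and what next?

She may well be hypothyroid, but these results don't prove it. I'd hold her enrolment as "hypothyroidism not excluded", or exclude her on that basis if you must decide today.

Low dialysis free T4 with her weight, coat and cholesterol is suspicious, and TSH stays within range in roughly a quarter to a third of hypothyroid dogs. However, heart failure severe enough for admission can lower both T4 measurements, and furosemide may contribute. How often illness lowers both is uncertain and varies between laboratories, so ask yours how often free T4 is low in sick euthyroid dogs with low total T4.

Ring the referring practice about recent glucocorticoids (including ear and skin products), phenobarbital and potentiated sulphonamides, and ask whether the coat and weight changes predate the heart disease. Run thyroglobulin autoantibodies on leftover serum. A positive supports thyroiditis, although a negative doesn't clear her. If she had marked thirst or a pot belly before diuretics, consider Cushing's too, testing once she's stable.

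Repeat total T4, dialysis free T4 and TSH at the same laboratory after about four weeks stable at home, although chronic heart disease may keep T4 low for longer. Normal results clear her thyroid, while persistently low free T4 with raised TSH confirms the exclusion. If it remains ambiguous, scintigraphy or a recombinant TSH stimulation test is the best tiebreaker.

Avoid a levothyroxine trial meanwhile, since it confounds retesting and increases cardiac workload. If she does need it, her cardiologist should start at a quarter to half of the usual dose.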